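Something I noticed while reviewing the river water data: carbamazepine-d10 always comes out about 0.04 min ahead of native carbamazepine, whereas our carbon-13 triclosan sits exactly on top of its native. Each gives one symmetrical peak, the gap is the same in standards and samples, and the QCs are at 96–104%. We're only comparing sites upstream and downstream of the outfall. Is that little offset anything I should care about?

No, that is the normal deuterium isotope effect. Deuterated compounds are usually retained slightly less on reversed phase columns, and 0.04 min is unremarkable with ten deuteriums. Carbon-13 has almost no effect on retention, which is why your triclosan pair coincides.

An offset only matters when the native and label experience different ion suppression. With such a small, constant gap, symmetrical peaks and QCs at 96 to 104%, nothing you describe suggests that. Keep each peak's expected retention time set to its own value and go ahead with the upstream and downstream comparison.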